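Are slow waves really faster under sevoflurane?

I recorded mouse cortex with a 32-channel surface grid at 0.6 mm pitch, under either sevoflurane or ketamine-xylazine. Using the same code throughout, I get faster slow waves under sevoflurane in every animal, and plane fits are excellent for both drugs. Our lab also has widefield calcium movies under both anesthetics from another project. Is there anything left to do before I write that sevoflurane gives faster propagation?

Best answer: Yes, use those movies to test whether the ranking depends on spacing. Speed is v = 1/|∇T|, where T is arrival time. When a front twists between contacts, gradients pointing different ways partly cancel and v rises. The drug producing more intricate waves can therefore look faster even if it is locally slower. That smoothing also improves plane fits, and it repeats in every mouse.

Choose stable stretches at doses matching yours, since dose affects speed. Filter at 0.1–5 Hz, find Hilbert-phase crossings of −π/2, and cluster them into waves. Compute v and planarity, ‖Σu‖/Σ‖u‖, where u are the phase optical-flow vectors at those crossings. Now bin the original signals progressively to 0.6 mm, redoing detection at each size. Plot speed, planarity, wave count, and interwave interval against spacing for both drugs. Repeat using local minima as transitions.

Trust sevoflurane's lead if it survives toward fine spacing. If the curves cross, call it scale-dependent. Evidence for such reversals is limited and calcium is indirect, so a crossing need not explain your whole electrode difference.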